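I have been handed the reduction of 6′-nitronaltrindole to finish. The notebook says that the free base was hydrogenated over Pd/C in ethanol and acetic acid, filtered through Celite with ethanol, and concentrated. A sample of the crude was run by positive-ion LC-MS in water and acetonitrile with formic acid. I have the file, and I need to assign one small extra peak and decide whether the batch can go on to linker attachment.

Before I assign anything, I should ask what was in the flask. Hydrogenating a nitro-substituted phenolic morphinan over Pd/C in HCl buffer can give a monochlorinated amine, 34 Da above the target. That needs a source of chlorine, though. This batch started as the free base, the acid was acetic acid, and the workup used only ethanol. Chlorination does not apply, so the usual list of reduction byproducts is the right one.

I will first extract the amine's [M+H]⁺ at 430.21 and confirm that it belongs to the main peak. Then I will compare the small peak with 460.19 for leftover nitro compound, 446.21 for the hydroxylamine, and 432.23 for over-reduced material. For the last of these I want a separate retention time, since the target has a weak natural isotope peak near that mass.

Nitro compound or hydroxylamine would mean that the reduction needs longer. Over-reduced material would have to be removed by purification. Once the amine is clean, I will couple it as planned and keep the same acid for the next batch.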